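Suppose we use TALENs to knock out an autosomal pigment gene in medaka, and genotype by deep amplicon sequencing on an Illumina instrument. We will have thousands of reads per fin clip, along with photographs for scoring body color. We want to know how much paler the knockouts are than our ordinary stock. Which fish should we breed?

All those reads come from chromosomes your primers can bind. Depth cannot recover a missing site. We know that a supposedly wild-type cricket colony harbors a null period deletion, so check your fish for the equivalent. Homozygotes would resemble failed libraries, while carriers should return entirely normal reads.

Two alleles at the target in an uninjected fish settle the matter. So do verified sequence and copy number across the gene in an unedited fish or both parents. Otherwise, measure the target exon against a single-copy autosomal locus by replicate qPCR, scaling to an uninjected fish with two alleles there. Keep ratios near 1, repeat unclear ones, and confirm values near 0.5 or zero at a second exon before excluding the fish.

Is breeding from the fish that pass sure to work? No. It is the first remedy to try, and the assay's accuracy is unproven here, so validate it locally. Use only two-copy founders, mates and controls, then count copies again in their offspring and in apparent homozygous knockouts.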